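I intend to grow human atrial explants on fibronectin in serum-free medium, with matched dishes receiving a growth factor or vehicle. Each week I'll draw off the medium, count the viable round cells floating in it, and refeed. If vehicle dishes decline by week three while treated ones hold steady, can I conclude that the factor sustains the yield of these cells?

Repeated collection from one surface raises the question of whether collecting damages it, since digestion can remove exposed material along with its target. When such cultures are harvested with TrypLE, later yields can collapse although the tissue still releases cells, probably because fibronectin is stripped. Those dishes need recoating at 10 µg/mL each time.

That requires an enzyme treatment, however, and your collection is just a medium change. No harvesting enzyme ever touches the coating.

So yes, a difference that repeats across donors would support your conclusion about floating cells. Keep the volumes and intervals equal, compare treated and vehicle counts within each donor, and refeed as planned without recoating.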